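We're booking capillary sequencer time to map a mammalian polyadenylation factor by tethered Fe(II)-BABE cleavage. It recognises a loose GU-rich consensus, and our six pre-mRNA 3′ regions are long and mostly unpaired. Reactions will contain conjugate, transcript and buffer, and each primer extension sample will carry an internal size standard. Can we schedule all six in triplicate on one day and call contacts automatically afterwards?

Best answer: Drift between capillaries is the usual objection, but your size standards will let you align the traces.

Before committing everything, consider that your factor has many near matches available and no rivals for them. Under those circumstances, a protein can populate sites that it would seldom reach in a cell. A label that records its whereabouts then gives a broad background, which may be quite reproducible.

For you, that means possible cuts around every GU-rich patch. Your software could accept incidental peaks because they appear in all three replicates, while missing real contacts that barely exceed their neighbours.

For a loosely specific splicing regulator on pre-mRNA, dilute nuclear extract can give cleaner cleavage than a purified mixture. Its proteins probably mask weak sites enough to compensate for scavenged radicals. Whether your factor benefits is only a suspicion, so book a pilot first.

Take one transcript at 0.1 µM, with conjugate at 0.9 and 1.2 µM. Test each dose with and without 9% nuclear extract, 1 mM ATP and 20 mM creatine phosphate, checking that the extract doesn't process your substrate. Normalise to invariant peaks and divide by a matched mock-conjugated cysteine-free control. Include an RNA with the expected site mutated, which should lose the specific peaks. Repeat the pilot, then book the full set using the condition with the highest reproducible ratios.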